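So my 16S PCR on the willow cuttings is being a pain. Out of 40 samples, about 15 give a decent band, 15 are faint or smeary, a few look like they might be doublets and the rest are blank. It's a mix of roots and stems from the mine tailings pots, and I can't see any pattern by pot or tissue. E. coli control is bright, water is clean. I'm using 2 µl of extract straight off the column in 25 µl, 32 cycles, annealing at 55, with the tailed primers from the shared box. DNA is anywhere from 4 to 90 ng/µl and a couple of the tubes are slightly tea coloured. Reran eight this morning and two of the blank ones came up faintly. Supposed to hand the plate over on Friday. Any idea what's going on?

My bet is PCR inhibition from willow phenolics, possibly with tailings metals. The tea colour fits, and uneven template loading won't help.

Today, run six extracts, including brown, blank and good ones, neat, 1:10 and 1:50, with BSA at 0.4 µg/µl final. Also spike E. coli DNA into two neat failures under your original conditions. Improvement on dilution or a suppressed spike indicates inhibition. If the spike amplifies, suspect scarce bacterial template and try 35 cycles with an extraction blank. Use fresh primer aliquots.

Run the plate with the winning condition, and put stubborn extracts through an inhibitor removal column.

Check which primers you took before Friday. With 799F, doublets are probably bacterial plus larger mitochondrial products, so gel purify the lower band. Standard V4 or V3/V4 primers will probably give mostly willow reads, so prefer 799F/1193R. Its success varies between tissues, so ask to have a few samples sequenced first, and add willow-matched C3 spacer blocking oligos or PNA clamps if host reads stay high.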